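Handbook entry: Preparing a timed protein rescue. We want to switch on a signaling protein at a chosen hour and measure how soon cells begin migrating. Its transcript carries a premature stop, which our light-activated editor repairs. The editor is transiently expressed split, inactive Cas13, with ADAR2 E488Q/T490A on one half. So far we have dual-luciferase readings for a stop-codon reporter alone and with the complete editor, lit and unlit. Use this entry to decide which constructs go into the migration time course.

The time course needs cells with little rescued protein before illumination. A large gain over the reporter alone does not establish this, because an overexpressed hyperactive deaminase can repair stop codons in darkness without a guide.

1. Run five conditions together. Use reporter alone (R), reporter plus the deaminase-bearing half (A), A plus targeting guide (G), and the complete editor in darkness (D) and light (L). Normalize to the control luciferase on the reporter plasmid and match deaminase expression, so that dose does not confound the comparison.

2. Divide up the background. A−R estimates guide-independent editing, G−A the guide's share, and D−G dark reassembly. These are approximate because the components interact.

3. Check the attribution. Repeat G with a non-targeting guide to test specificity. Repeat A with the deaminase fused to an unrelated protein, since persistent signal shows that Cas13 is dispensable.

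4. If (A−R)/(D−R) is large, compare wild type, E488Q and E488Q/T490A. This is the main decision, because the double mutant tends to raise leak along with induced editing, and new guides cannot remove editing that needs no guide. Take the best L/D that edits enough for rescue. Lower expression may also help, but test it.

5. Address other terms if they are substantial. Redesign guides for G−A, and change the split site or dimerizer for D−G.

6. Tile spacer lengths and mismatch positions, lit and unlit. Include 50-nucleotide spacers, because shortening can cost induced editing.

7. Plan the experiment around L/D. Cells start at the dark level, so L/R overstates the change they will experience.

8. Verify on the signaling transcript itself, including a no-guide sample, since evidence from one overexpressed reporter may not transfer. Sequence RT-PCR products and divide the guanosine peak by the summed adenosine and guanosine peaks. Start the time course once unlit cells migrate like cells without editor.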